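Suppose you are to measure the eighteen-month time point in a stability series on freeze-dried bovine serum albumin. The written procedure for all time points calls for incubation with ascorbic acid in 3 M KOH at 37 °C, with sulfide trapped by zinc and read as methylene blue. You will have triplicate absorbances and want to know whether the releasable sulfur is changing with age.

**Question 1. When is ascorbate known to spoil this kind of measurement?**

At 0.45 M, it markedly lowers the sulfide recovered from albumin heated in 0.2 M NaOH at 80 °C. Whether it acts through pH or through interference with recovery is unresolved. Since hot alkali needs no reductant, a new hot assay would normally omit it and use trisodium phosphate, with zinc added beforehand.

**Question 2. Does that concern apply to this series?**

No. The incubation is in 3 M KOH at 37 °C. In those conditions, albumin yields about the same amount of sulfide with ascorbic acid as with formic acid in its place. There is no comparable penalty to remove.

**Question 3. How should you handle the coming time point?**

Judging change with age requires comparable measurements, and a different digest could introduce a shift that looks like an effect of storage. Follow the written procedure, ascorbic acid included, and compare the blank-corrected yield per milligram with the earlier time points as usual.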